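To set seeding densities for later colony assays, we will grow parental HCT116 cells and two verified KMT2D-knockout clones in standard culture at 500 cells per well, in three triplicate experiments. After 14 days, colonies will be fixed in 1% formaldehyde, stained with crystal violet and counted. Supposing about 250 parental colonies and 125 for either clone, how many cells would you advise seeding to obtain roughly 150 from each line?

The pilot gives plating efficiencies of 250/500, or 50%, for parental cells and 125/500, or 25%, for either knockout clone. The required inoculum is the target colony count divided by that efficiency.

Standard culture might create a growth difference that would be absent in a tumour. That would matter for a claim about KMT2D in animals, but these numbers will only be used to seed further assays under the same conditions, so it has no bearing on the calculation.

Efficiency could also vary with density, through colony merging or support from neighbouring cells. However, the adjustments are small: a 40% reduction for the parental line and a 20% increase for the clones. Efficiency would have to shift by roughly a quarter to move the yield appreciably from the target, which is unlikely over this range in a line that forms colonies as readily as HCT116.

The advised seeding is therefore 300 parental cells per well and 600 cells per well for each knockout clone. Each should give roughly 150 colonies with the same well size, medium, 14-day incubation and counting criteria. Later comparisons should be expressed as colonies per cell seeded.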